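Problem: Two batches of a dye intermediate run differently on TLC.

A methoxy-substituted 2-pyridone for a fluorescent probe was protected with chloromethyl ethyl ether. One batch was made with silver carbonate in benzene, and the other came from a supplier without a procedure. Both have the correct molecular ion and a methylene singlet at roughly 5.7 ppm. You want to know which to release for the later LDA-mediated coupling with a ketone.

N- and O-ethoxymethyl isomers share a mass and can share that proton shift, but their carbon shifts differ. Run HSQC and release the batch whose singlet correlates near 91 ppm. A correlation at 71–78 ppm marks the N-isomer, which may fail in the coupling even when the anion colour develops. Suspect the silver batch, because this reagent can invert the customary selectivity. Replace it using DIPEA in DMF without silver, expecting roughly four parts O-ether to one part N-isomer before chromatography. That ratio is not established across substrates, so measure yours by crude NMR.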